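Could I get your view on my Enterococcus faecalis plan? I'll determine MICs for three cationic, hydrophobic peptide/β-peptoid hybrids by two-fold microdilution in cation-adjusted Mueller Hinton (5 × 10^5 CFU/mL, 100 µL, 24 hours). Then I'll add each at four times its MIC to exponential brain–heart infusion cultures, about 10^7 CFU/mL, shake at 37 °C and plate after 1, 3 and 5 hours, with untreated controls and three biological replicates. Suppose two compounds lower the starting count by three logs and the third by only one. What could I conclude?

A three-log fall is 99.9% killing, the usual bactericidal threshold, and from 10^7 CFU/mL it leaves about 10^4, which is easy to count. A one-log fall is 90% killing.

I do wonder whether the MICs carry over, since brain–heart infusion components and the twentyfold larger inoculum could reduce the free concentration of these compounds. If that had used up your fourfold margin, though, the cultures would hold steady or grow. All three counts fall below the starting value, so each dose is still active. A medium effect could influence the size of the gap, which would matter for a claim about intrinsic potency, but you are measuring killing at stated doses in one shared broth.

Provided the controls grow and the replicates agree, you can conclude that, at four times their Mueller Hinton MICs in brain–heart infusion, two compounds are bactericidal within five hours, while the third kills more slowly or less completely and misses the threshold in that time. Report it with those conditions, and use the one- and three-hour counts to compare the faster pair.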